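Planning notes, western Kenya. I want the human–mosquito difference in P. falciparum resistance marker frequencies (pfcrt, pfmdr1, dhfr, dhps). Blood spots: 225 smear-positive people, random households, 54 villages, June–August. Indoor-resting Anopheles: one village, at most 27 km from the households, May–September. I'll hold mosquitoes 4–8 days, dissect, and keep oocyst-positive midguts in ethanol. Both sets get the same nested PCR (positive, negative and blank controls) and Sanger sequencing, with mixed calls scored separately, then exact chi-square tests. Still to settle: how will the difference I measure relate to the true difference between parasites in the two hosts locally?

The measured difference should approximate the true local difference, within sampling error. Could using one mosquito village pass off geography as a host effect? That would require its marker frequencies to differ substantially from those of villages at most 27 km away. Here transmission is intense, people carry parasites between villages, and the same drugs are used throughout, so the parasites should form one large, well-mixed population. Any geographic contribution should be small beside sampling error, which is roughly ±7 percentage points for a mid-frequency marker in 225 people, and wider if infected midguts are fewer. The seasons overlap and the assay is shared. I'll proceed, reporting each difference with its confidence interval and the mixed calls alongside.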